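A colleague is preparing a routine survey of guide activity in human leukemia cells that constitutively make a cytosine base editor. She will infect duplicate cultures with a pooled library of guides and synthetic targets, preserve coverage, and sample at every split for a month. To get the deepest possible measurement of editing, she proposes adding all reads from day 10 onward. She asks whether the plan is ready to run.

The sampling is sound, but the sum runs too long. From about three weeks after infection, these cultures show lower average editing and poorer agreement between replicates. Including those harvests buys depth with the least reproducible data and pulls the estimates down. Preserving coverage does not protect her, because it limits chance losses while still allowing some cells to outgrow others.

She should collect every three or four days, including days 10, 14 and 17, and keep the samples separate at first. Plotting mean editing and replicate correlation at target positions 4–8, alongside the correlations between days, will show where the stable period ends.

After dropping guides with under 100 reads in any sample, she should add each guide's counts across that period within each culture. Repeated samples of one culture are not independent, so she needs to compare the two pooled cultures before combining them.

My requested change is to replace “day 10 onward” with “the stable window, around days 10–17,” and omit the later harvests from the sum.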